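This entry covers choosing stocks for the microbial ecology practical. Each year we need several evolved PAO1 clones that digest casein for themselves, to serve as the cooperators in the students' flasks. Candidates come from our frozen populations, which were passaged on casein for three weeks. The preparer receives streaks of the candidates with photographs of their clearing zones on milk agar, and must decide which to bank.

1. Treat a good halo as a shortlist only. Mutants in rpoS clear milk normally but depend on others for a secreted aminopeptidase, and may make up a quarter of such a population.
2. Patch all candidates on ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, beside wild-type and rpoS controls. Reject any with weak or absent growth after 24 hours at 37°C. This step matters most, because rpoS nulls fail on this nitrogen source.
3. Require growth within 48 hours on M9 with 0.1% adenosine as sole carbon source, since clones with weakened LasR may still clear milk.
4. Start finalists at OD600 0.05 in the liquid version of the step 2 medium, because partial mutants can slip through on agar. Keep those near the wild type, about 1.3, at 18 hours.
5. Before banking, confirm good growth alone on casein over 24 hours and sequence rpoS, lasR and psdR. The plate test has had little validation, and psdR mutations improve peptide uptake, so strains that students compete must match at that gene.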